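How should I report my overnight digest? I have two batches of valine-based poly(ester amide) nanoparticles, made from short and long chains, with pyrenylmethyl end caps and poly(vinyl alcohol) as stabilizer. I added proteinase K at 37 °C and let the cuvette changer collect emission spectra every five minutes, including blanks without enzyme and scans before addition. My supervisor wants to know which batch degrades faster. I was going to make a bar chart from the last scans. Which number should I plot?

Pyrene on the ends of these chains reports water-like surroundings before anything has degraded, so its III/I ratio starts around 0.61 and goes upward on hydrolysis, typically to 0.67–0.69. With proteinase K it may then sag to around 0.65. Your last scans could therefore look identical even if the rates differ greatly.

Plot time to the maximum instead. For every spectrum, take the band height near 387 nm over the one near 376 nm, then subtract that cuvette's pre-enzyme ratio. Look for a gradual gain of a few hundredths that the blanks lack. Three replicate standard deviations is a sensible cutoff, though nobody should treat it as validated. The batch that tops out sooner is the faster one. If either is still climbing, run it longer.

Don't label the peak "100% degraded", because plenty of particles can remain, and don't interpret the sag as repair. This behaviour is documented for only a few polymers, so confirm your direction with a base-hydrolysed sample (2 mM NaOH, 37 °C, 24 hours) and check particle loss using light-scattering count rates at fixed settings.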